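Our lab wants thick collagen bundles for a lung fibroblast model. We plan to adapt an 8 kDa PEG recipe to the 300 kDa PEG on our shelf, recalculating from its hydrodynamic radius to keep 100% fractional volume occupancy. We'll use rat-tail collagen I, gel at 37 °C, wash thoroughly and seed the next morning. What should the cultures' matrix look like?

Best answer: People will warn you about osmotic stress, but your cells arrive after the soluble PEG is washed out.

The substitution preserves one calculated property of an ingredient and lets the others drift. Polymers that fill the same volume can differ greatly in how they resist flow, and anything assembling among them may respond to both properties.

With collagen as the assembling material, 300 kDa PEG gives intermediate fibers, perhaps because the more viscous mixture hampers their growth. You'd be studying fibroblasts on a finer matrix than the recipe promises.

At full occupancy, fibers get shorter and thinner as PEG grows beyond 8 kDa, though PEG-free gels remain finest. For long, thick bundles, buy the 8 kDa grade, as moving gelation to 4 °C won't equal it. Pilot concentrations around 200 mg/mL final with 1.1 mg/mL collagen, set for an hour at 37 °C, and compare the fibers with Picrosirius red-stained lung using the same ridge-detection analysis.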